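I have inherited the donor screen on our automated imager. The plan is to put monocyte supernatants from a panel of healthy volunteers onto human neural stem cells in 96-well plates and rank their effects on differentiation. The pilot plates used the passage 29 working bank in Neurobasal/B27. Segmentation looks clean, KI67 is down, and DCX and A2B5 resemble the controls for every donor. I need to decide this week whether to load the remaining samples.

I am tempted to take the KI67 drop as proof that the screen works. But it only validates the proliferation readout. In Neurobasal/B27, these cells can divide less without showing the differentiation they would show in another base. More donors or more imaged fields would just measure that flat response more precisely.

The bank worries me too. By this passage, the A2B5 response may have vanished, and I might lose about a third of the DCX increase. Good NESTIN, SOX1 and SOX2 staining would not reassure me, and neither would sphere formation.

I will hold the samples and do the following.

1. I will recover cells below passage 10 and divide them between KnockOut DMEM/F-12 and Neurobasal, each with 2% B27. I will skip N2, which tends to be too noisy for screening.
2. I will prepare one supernatant batch for both bases, using a million monocytes per millilitre for 48 hours in serum-free StemPro neural medium, and check their survival. Neurobasal/B27 is hard on monocytes, and RPMI with 10% serum can suppress differentiation by itself.
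3. I will dose at 5%, 12.5% and 25% for eight days, with identically incubated cell-free medium at each level. Both bases get wells with a known inducer.
4. After independent repeats, I will fit percent positive ~ conditioning × basal medium × dose + (1 | experiment) for each marker. I will add donor effects as the panel grows, and conditioning × passage if I include the old bank. The interactions matter because similar averages can hide different responsiveness.
5. I will choose the screening base by its inducer response and replicate consistency.

The support for these conditions is exploratory, from a single line, and the mechanism is unknown, so my own comparison decides. For now, I am logging the pilot as flat in Neurobasal/B27 at passage 29, with masking possible. Any eventual ranking will describe early markers only.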